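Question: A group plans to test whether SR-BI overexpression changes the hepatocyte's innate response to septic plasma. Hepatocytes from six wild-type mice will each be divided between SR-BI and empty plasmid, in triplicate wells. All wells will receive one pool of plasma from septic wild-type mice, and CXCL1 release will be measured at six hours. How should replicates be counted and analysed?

Model answer: Increasing uptake of a shared supply can deprive a distant organ, whose failure then masquerades as a local effect. In living mice, hepatic SR-BI overexpression can deplete adrenal lipid, probably by diversion, and blunt septic corticosterone, so survival studies need steroid and vehicle arms in each genotype.

That route requires a circulation linking the overexpressing cells to adrenals. Here overexpression begins in the dish, and every well starts with the same plasma hormones.

The ordinary paired design therefore stands, without steroid arms. Average each triplicate, treat the donor mouse as the replicate, and analyse the six paired differences, reporting their mean and confidence interval.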